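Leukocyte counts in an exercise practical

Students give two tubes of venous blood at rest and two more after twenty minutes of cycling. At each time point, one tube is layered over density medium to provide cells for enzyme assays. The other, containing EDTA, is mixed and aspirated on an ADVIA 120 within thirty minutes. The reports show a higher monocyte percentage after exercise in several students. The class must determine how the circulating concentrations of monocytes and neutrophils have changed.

Begin by establishing what the analyser sampled. The ADVIA 120 distinguishes leukocytes partly by myeloperoxidase staining. Neutrophils release some of this enzyme during density separation or dextran sedimentation, and may then be counted as monocytes. For isolated cells, one therefore keeps the baso-channel total and obtains the differential by microscopy or flow cytometry.

Here the reports come from fresh, unprocessed blood. The density medium touched only the other tube, so isolation cannot have affected these readings. Use the automated differential in the ordinary way.

1. Confirm that the day's quality controls passed and that each tube was properly filled, mixed and free of clots.
2. Review the flags and cytograms. Examine a blood film only where the laboratory's normal review rules call for one.
3. Record the total leukocyte count and the differential for each student at both time points.
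4. Use the reported absolute counts, or calculate each as total count × percentage ÷ 100. For example, 7.0 × 10⁹ leukocytes per litre with 8% monocytes gives 0.56 × 10⁹ monocytes per litre.
5. Subtract each student's resting concentration from the concentration after exercise, separately for monocytes and neutrophils. Absolute counts are needed because one cell type's percentage can fall while its concentration rises, if other types rise faster.
6. Summarise the paired differences across the class as a mean with a confidence interval, provided they are reasonably symmetric and free of extreme values.
7. Report the findings as whole-blood concentrations, giving the instrument and the interval between the end of exercise and sampling.

No correction to the monocyte count is needed, and no additional cytospin or antibody panel is required. A rise that passes these routine checks can be read as a rise in circulating monocyte concentration.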